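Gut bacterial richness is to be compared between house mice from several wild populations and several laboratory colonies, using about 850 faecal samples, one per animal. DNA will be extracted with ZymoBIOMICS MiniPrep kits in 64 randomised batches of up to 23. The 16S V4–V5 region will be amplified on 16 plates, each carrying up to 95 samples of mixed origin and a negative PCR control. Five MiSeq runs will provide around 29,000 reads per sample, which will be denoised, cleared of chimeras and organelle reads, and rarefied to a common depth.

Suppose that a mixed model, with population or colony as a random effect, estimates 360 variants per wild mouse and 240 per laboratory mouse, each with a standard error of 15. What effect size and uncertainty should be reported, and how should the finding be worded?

The estimated difference is 360 − 240 = 120 variants per mouse. Treating the two estimates as independent, its standard error is √(15² + 15²), or about 21, giving an approximate 95% interval of 78 to 162. The ratio is 1.5, with an interval of about 1.3 to 1.7. The model's own contrast is preferable for the final report, since having only several populations and colonies calls for a somewhat wider t-based interval.

Stray DNA could add false variants across a whole plate. However, plates contain mice of both origins and extraction batches are randomised, so such additions would fall on both groups. Faeces also supply abundant bacterial template, leaving trace contaminants few reads, and heavy plate contamination should appear in the PCR controls. Explaining the result would require about 120 extra variants selectively in wild samples, which is implausible under this design.

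Leakage between wells is also possible, but it would tend to make neighbouring samples more alike, slightly narrowing the gap. Neither mechanism warrants changing the estimate.

The finding can be worded as follows: "At a common sequencing depth, wild house mice had higher faecal bacterial richness than laboratory mice, averaging 360 versus 240 16S V4–V5 sequence variants per animal. The difference was 120 variants (SE 21; approximate 95% CI 78–162), or about 50%, accounting for clustering by population or colony." The report should give the rarefaction depth and the numbers of populations and colonies, without equating variants with species or attributing the difference to a particular cause.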